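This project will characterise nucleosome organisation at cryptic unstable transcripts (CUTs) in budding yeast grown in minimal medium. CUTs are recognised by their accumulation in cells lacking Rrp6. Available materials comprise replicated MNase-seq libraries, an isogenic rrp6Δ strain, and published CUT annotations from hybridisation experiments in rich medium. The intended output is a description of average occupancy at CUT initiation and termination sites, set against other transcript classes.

We will retest every annotation for stabilisation in rrp6Δ and profile confirmed and unconfirmed entries separately. A single pooled curve is insufficient because a minority of stable transcripts could lend their 3′ depletion to the entire class.

1. We will collect replicated, strand-specific RNA-seq from both genotypes in minimal medium, express coverage per ten million mapped reads, and average replicates.

2. Confirmation will require (mutant + 1)/(wild type + 1), calculated per nucleotide, to remain at approximately two or higher over a sustained stretch. Because this split drives the interpretation, we will repeat the analysis at adjacent thresholds.

3. We will also segment the ratio with a hidden Markov model that prefers long runs. After excluding rRNAs, snRNAs, snoRNAs and genotype artefacts, we will merge same-strand fragments within 450 bp, adjusting that distance by RT-PCR. Calls shorter than 100 nucleotides or in the lowest third of nonzero mutant coverage will be removed. Matching to annotations will require overlap of at least 25% of either length.

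4. Coverage and fold change will be compared across groups. Adequately covered entries lacking stabilisation will be considered doubtful, and weakly covered entries undetermined. Neither will be declared stable, as other nucleases may act on them.

5. Complete, confirmed and unconfirmed sets will each be plotted in unscaled 500 bp windows around both ends, with protein-coding genes and stable noncoding transcripts as references.

6. Conclusions will rest on the confirmed set. Features concentrated among unconfirmed entries will not be assigned to CUTs. Persistent features will be assessed for neighbouring gene effects and nuclease bias.

7. Boundaries will be compared with independently mapped ends. Since imprecise termination can obscure depletion, a flat result will be reported as lacking a well-defined 3′ depleted region.

Evidence for this distortion is limited and establishes no mechanism, so we will repeat the comparison in a second strain if resources allow.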